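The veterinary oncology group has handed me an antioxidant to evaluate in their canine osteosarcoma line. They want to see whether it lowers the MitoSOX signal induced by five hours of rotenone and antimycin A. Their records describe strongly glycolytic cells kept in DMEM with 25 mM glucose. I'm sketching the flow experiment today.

An antioxidant can't lower a signal that never rose. With glucose available, these cells may hardly respond, however generous the dose. I'll rinse twice and give the inhibitors, with or without antioxidant, in glucose-free DMEM with dialyzed serum. Blocking respiration during starvation should give a far bigger increase than either alone.

That isn't a universal finding, and dog cells may differ. My pilot will therefore cross inhibitors or vehicle with glucose or none, reading live cells only. I'll test the antioxidant once I have a clear shift.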